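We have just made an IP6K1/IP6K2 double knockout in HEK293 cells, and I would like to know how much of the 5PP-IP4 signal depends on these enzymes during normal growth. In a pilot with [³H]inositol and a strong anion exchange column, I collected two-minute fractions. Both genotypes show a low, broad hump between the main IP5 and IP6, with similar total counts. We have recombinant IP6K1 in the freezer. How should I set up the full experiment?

Collect much finer fractions across that hump, so that you can integrate two peaks separately. The earlier is I(2,3,4,5,6)P5 or its inseparable enantiomer I(1,2,4,5,6)P5, which rises after IP6K loss. The later contains 5PP-IP4 and can fall steeply, even in untreated cells. Pooled together, these changes can look like no effect.

1. Verify that IP6K3, IP7 and IP8 are undetectable in the double knockout. Single knockouts retain IP7 and cannot substitute for it.
2. Label both genotypes side by side for about five days in inositol-free medium with dialyzed serum. Extract with cold 1 M perchloric acid, and count the lipid fraction too.
3. Make two standards with your IP6K1. Labeled I(1,3,4,5,6)P5 plus an ATP-regenerating system gives 5PP-IP4. Labeled IP6 plus ADP gives I(2,3,4,5,6)P5. Use them to set your integration windows.
4. Divide each peak by its sample's lipid counts, then by the matching wild-type value from that experiment. Do at least three experiments.
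5. Take the knockout ratio at the 5PP-IP4 position as R, and report 1 − R as the IP6K-dependent share. If the co-eluting material rises in the knockout, this will be an underestimate.
6. Check the assignment by treating cells with 10 mM sodium fluoride for one hour and running extracts on a polyacrylamide gel. Wild type should accumulate 5-IP7, IP8 and probable 5PP-IP4. The knockout should accumulate only the slower 1-IP7, which PPIP5K makes and which does not signal failed editing.

Expect some counts to survive at the 5PP-IP4 position. They do not by themselves imply residual IP6K, but they mean that calling the entire wild-type peak 5PP-IP4 overstates it. Report them as unidentified. DIPP digestion can test whether they contain a pyrophosphate.

These expectations rest on one cell line and one separation method. Your gradient may behave differently, and pyrophosphate-poor cells may show a smaller drop.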